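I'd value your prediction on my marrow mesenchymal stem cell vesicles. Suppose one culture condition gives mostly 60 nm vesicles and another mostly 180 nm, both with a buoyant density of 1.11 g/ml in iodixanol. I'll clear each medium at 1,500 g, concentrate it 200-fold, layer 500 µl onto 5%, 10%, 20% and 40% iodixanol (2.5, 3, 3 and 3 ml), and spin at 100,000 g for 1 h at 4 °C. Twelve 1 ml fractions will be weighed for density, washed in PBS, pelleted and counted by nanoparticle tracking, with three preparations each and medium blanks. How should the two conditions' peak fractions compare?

My starting thought is that equal buoyant densities should give the same peak, but that holds only if both populations have time to reach their density. These are loaded on top and spun for just an hour, so I need to estimate how far they travel. Sedimentation speed scales with diameter squared, which makes the 180 nm vesicles about nine times faster than the 60 nm ones.

I'll take the 5%, 10% and 20% layers as roughly 1.03, 1.06 and 1.11 g/ml. Counting from the top, the 5/10% boundary lies at 3 ml and the 10/20% boundary at 6 ml. In a typical 12 ml swinging-bucket tube, the vesicles must travel about 4 cm to approach their own density.

With a cold viscosity of around 2 mPa·s, Stokes' law gives me a rough speed of 2 to 3 cm per hour for 60 nm vesicles in the 5% layer, allowing for the lower force near the top. They slow further in the 10% layer, where the density difference is smaller and the viscosity higher. They would need several hours to arrive, whereas the 180 nm vesicles should reach the 10/20% boundary in roughly twenty minutes. A viscous 200-fold concentrate would only add to the delay. Weighing the fractions will tell me the density of the liquid where each population stopped, without showing whether it had finished moving.

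I therefore expect different peaks. The 180 nm vesicles should lie around fractions 6 to 7 from the top, near 1.09 to 1.11 g/ml, and the 60 nm vesicles around fractions 3 to 5, near 1.04 to 1.06 g/ml, with exact positions depending on the rotor. The small vesicles will look lighter even though their density is identical. To compare buoyant densities, I would spin for about 16 to 18 hours, or float them up from the bottom, and confirm that a longer spin no longer moves the peaks.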